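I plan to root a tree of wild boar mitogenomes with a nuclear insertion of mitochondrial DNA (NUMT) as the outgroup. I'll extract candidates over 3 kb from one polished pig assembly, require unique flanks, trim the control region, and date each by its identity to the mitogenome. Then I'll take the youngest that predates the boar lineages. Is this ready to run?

You are relying on the fine detail of a sequence reconstructed from a mixture in which a close relative far outnumbers it. A consensus built under those conditions can drift towards the commoner sequence, probably because its reads get recruited to the wrong place and outvote the right ones.

Here mitochondrial reads are the majority, and the differences they could erase are the very ones that make a NUMT a useful outgroup. Choosing the youngest candidate may even favour an altered copy, and you would be rooting the tree on partly modern sequence.

An old pig NUMT can sit between the correct flanks and yet be assembled at 98% identity when it should be about 90%, making it look roughly five times too young. Most loci are fine, but add one step before dating any. Find each candidate by its flanks in several independent pig assemblies, align every copy to the same mitogenome, and compare identities. They should be nearly equal. If yours stands several points higher, drop it or rebuild it from raw long reads anchored in the flanks, and choose your outgroup only among corroborated sequences.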